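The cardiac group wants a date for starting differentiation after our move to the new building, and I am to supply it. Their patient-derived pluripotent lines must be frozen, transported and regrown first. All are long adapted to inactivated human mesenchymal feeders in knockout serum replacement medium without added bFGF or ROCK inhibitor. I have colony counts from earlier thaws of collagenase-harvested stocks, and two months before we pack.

My date hinges on how many colonies come back. Simply repeating clump freezing could slow us, because on these feeders Accutase single cells tend to return more colonies. I will dissociate, strain, freeze in DMSO, and thaw onto mesenchymal feeders. I must resist adding bFGF to hurry things, as it reduces recovery here. With so little evidence on the gain, I will first try both harvests on matched wells, compare day 12 undifferentiated colonies per harvested well, and schedule expansion from the better yield, allowing time for karyotyping.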